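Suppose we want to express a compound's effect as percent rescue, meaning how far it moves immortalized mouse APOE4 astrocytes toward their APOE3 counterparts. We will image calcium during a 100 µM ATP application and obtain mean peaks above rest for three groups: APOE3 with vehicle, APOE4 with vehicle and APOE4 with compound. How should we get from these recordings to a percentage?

Call the three means A, B and T, respectively. The compound removes B − T from an excess of B − A, so percent rescue is 100 × (B − T)/(B − A).

Now consider what sets A. The cells grow in serum, whose lipoprotein fraction holds APOE3 peaks down. Taking A as 1 under those conditions, B is about 2.5 and the denominator is about 1.5. A hypothetical T of 1.75 would mean 50% rescue.

After a routine wash into saline, APOE3 cells admit more calcium and release more from the endoplasmic reticulum. Within 2-5 minutes A rises to about 2.5, while B stays put. The denominator approaches zero, and the percentage becomes noise that further replicates cannot repair. Serum-free B27 medium and lipoprotein-deficient serum collapse it too.

It follows that complete serum must be present throughout the measurement. Use DMEM with 10% fetal bovine serum for the washes after dye loading, the de-esterification period, the perfusate, and the compound and ATP solutions. Keep any lipid-withdrawal recordings separate, and calculate rescue from the three means obtained in serum.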